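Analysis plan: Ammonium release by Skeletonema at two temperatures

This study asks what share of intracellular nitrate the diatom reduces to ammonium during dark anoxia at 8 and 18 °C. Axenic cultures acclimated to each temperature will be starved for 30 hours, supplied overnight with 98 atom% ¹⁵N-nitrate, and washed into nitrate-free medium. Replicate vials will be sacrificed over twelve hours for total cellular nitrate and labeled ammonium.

The primary outcome will be Y = Δ excess ¹⁵N-ammonium / (f × total stored nitrate consumed). We will obtain f, the ¹⁵N share of the store, by assaying labeled and total nitrate in three washed samples per batch at time zero, and we will propagate its uncertainty.

We will not substitute 0.98 for f, because nitrate remaining after starvation can dilute the label by about half, possibly to different degrees at each temperature. The resulting unlabeled ammonium would mimic a missing sink. Temperature effects and budget deficits will be assessed only on corrected yields.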